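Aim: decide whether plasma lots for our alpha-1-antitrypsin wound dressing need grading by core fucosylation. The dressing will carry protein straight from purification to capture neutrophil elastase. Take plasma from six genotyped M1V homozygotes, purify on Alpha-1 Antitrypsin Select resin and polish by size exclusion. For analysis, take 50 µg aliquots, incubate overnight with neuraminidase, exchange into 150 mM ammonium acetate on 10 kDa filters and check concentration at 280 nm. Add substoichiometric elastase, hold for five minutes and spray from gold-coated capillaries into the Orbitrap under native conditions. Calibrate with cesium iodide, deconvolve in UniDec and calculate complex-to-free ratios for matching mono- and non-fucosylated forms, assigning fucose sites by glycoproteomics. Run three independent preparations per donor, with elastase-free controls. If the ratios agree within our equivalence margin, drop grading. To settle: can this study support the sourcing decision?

The decision concerns the protein on the dressing, so we need to trace how closely our measurement represents it. Using M1V homozygotes removes a source of overlapping masses, and size exclusion removes aggregates. Free protein and complex will ionize differently, but that factor should largely cancel between forms differing by one fucose. Capture is essentially irreversible, so five minutes gives an endpoint, yet limiting elastase makes the forms compete and keeps the ratios sensitive to their relative capture rates.

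Neuraminidase is harder to dismiss. It simplifies the spectrum, but the dressing will carry sialylated protein, and every analytical aliquot has lost those charges. Treating both forms alike only helps if the effect of fucose is independent of sialic acid. Both sit on the same glycans and can influence their shape and contacts with the protein, while elastase is strongly cationic and responds to nearby negative charge. Fucose could therefore matter in the native protein and appear neutral after trimming. All six donors could agree closely without exposing this, and the elastase-free controls would not reveal it either.

We also have to assign the complexes correctly. Glycoproteomics helps distinguish core from antennary fucose on the inhibitor, but elastase purified from neutrophils carries its own fucosylated glycans. An extra 146 daltons in a complex could belong to either partner, whereas in the free inhibitor it has only one source. That could blend the two ratios and make them look more alike than they are.

I am fairly confident that the present design risks an unsupported decision to drop grading, although fucose may well prove unimportant. I would make two changes. We should base the equivalence decision on aliquots that never receive neuraminidase, keeping the treated ones as aids to peak assignment and using high resolution because two fucoses nearly match one sialic acid in mass. We should also measure the elastase lot alone and account for its glycoforms when fitting the complex peaks.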